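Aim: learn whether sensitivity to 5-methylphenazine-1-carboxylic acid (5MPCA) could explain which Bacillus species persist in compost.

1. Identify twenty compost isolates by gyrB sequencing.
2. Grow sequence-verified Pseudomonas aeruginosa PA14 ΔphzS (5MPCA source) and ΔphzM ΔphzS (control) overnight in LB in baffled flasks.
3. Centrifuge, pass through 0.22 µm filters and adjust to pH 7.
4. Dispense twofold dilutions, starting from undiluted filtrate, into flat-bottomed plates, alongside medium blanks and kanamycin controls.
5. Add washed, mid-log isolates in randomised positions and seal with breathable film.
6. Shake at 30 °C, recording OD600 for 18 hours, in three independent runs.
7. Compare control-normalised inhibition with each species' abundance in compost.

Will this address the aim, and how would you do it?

For growth in these wells to reflect 5MPCA sensitivity, the compound has to be there when the bacteria arrive. The genetics look sensible, since PhzM converts phenazine-1-carboxylic acid to 5MPCA and deleting phzS blocks the next step to pyocyanin. However, 5MPCA is a reactive, short-lived intermediate. During overnight aerated growth in amine-rich LB, much of it is likely to decay or become red derivatives such as aeruginosin A, although laboratories differ on whether phzS mutants yield 5MPCA-rich filtrate. A correct genotype and a coloured filtrate would not establish a useful dose, and further loss would occur during the 18-hour assay.

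Could the control rescue the comparison? It roughly accounts for nutrient depletion, rhamnolipids and quinolones, but it also retains the precursor, which is itself antibacterial. With no 5MPCA left, I could still see reproducible species differences caused by unequal amounts of precursor and breakdown products. Equally, similar growth in both filtrates could make a sensitive isolate look resistant. Kanamycin only demonstrates that the assay can detect inhibition.

Other concerns seem smaller. Pigment may add some absorbance at 600 nm, but each well's starting reading should largely account for that. Neutralisation deals with pH, shaking and breathable film support aerobic growth, and gyrB is suitable for distinguishing close Bacillus relatives.

I am fairly confident that the filtrate assay risks ranking sensitivity to the wrong compounds, so I would make two changes. First, replace the filtrates with continuous production, growing each isolate across a permeable membrane from live ΔphzS or control cells, with a short diffusion path, and measuring Bacillus growth by viable counts. Second, confirm intact 5MPCA on the Bacillus side during exposure by prompt LC-MS, interpreting inhibition only where it is detected. Derivatives could still contribute, so a correlation with compost abundance would make 5MPCA production a candidate explanation for persistence, without showing that it acts in compost.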